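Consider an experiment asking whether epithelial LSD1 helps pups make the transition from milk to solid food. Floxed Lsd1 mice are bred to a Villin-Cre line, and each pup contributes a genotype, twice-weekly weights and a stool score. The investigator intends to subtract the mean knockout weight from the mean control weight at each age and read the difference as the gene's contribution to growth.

Each crypt renews its own patch of lining, so an unrecombined crypt keeps producing normal cells. Let e be the fraction of such crypts, N the functional output of a normal gut and M that of a fully mutant one. In a simple additive model, output is eN + (1 − e)M, and the deficit is (1 − e)(N − M).

Weight, however, need not fall until that deficit exceeds the gut's reserve. Equal weights can therefore mean either that the gene is unnecessary or that e is too large. Dividing the weight difference by 1 − e cannot recover an effect that never appeared, so e must approach zero before the cohort is bred.

The driver largely sets e. For Lsd1, expect roughly 0.1 to 0.4 with Tg(Vil1-cre)20Syr, and choose JAX 021504 instead. A deletion band proves only that e is below one. Measure e directly as LSD1-positive crypts over total crypts in Swiss rolls of every segment from several knockouts, requiring positive stroma.

This model assumes compensation, and reports across laboratories vary. Check it by recounting e at the endpoint and comparing it with growth.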